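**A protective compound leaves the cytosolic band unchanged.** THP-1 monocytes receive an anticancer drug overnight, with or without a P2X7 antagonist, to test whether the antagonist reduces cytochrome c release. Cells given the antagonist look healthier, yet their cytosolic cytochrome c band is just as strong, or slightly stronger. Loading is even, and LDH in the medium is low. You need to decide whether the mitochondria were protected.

**Possible cause.** Cells may export released cytochrome c in microvesicles. Blocking P2X7 could keep more inside, masking a reduction in release. This rests on sparse microglial evidence, so test it in your cells, even with low LDH.

**Remedy.** Judge protection from the mitochondrial fraction.

1. Repeat with vehicle-only and antagonist-only controls, keeping every medium sample.
2. Pellet cells at 800 × g for 10 minutes at 4°C, then vesicles at 10,000 × g for about 30 minutes. Add a fixed loading standard to the lysed vesicles.
3. Count and fractionate the cells with titrated digitonin. Blot cytochrome c in mitochondria, cytosol and vesicles at known cell equivalents.
4. Normalize the mitochondrial signal to an unaffected marker such as VDAC, giving m. Calculate L = 100 × (1 − m_drug/m_matched control), with and without antagonist.
5. Report the difference in L with a confidence interval across independent experiments, showing the other fractions too.

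**Verification.** Probe the vesicles for mitochondrial contamination. If cytosol and vesicles do not account for the loss, assay the remaining medium and describe L as net depletion.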